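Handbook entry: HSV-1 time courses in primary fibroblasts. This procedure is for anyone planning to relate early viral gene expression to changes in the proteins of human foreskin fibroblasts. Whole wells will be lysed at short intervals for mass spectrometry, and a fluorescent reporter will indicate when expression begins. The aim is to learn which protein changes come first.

1. Adsorb virus for one hour at 4°C. This aligns entry, but Vero cells treated this way still turn on a reporter across three hours or more at 37°C, so closely spaced lysates blend different stages.
2. At your working dose, quickly warm one pilot plate to 37°C and another to 39°C, and hold them there. The higher temperature tightens onset of a cytomegalovirus-promoter reporter in Vero cells at a multiplicity of 20. That promoter responds to heat, and the gain may not carry over to fibroblasts or native genes.
3. Include time-matched mock wells, because heat can change host proteins.
4. Photograph replicate wells every ten minutes, ideally with a native-promoter reporter. This gives the width of the spread, though not its origin.
5. Choose 37°C if almost all infected cells turn on within one harvest interval, since extra heat is then unnecessary.
6. If only 39°C passes, stain native RNA in single cells, because brighter fluorescence can imitate synchrony. Switch if transcription starts more evenly too.
7. Otherwise, lengthen the harvest interval to cover the spread.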